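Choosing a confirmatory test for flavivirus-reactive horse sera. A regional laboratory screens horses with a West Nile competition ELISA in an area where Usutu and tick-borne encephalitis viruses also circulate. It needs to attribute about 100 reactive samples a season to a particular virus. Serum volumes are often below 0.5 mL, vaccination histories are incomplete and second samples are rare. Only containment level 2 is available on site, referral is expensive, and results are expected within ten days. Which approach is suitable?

Use comparative neutralization against all three viruses, on site with validated single-round reporter particles if they are obtainable and approved for level 2.

1. Reserve 150 µL for referral. Run West Nile IgM ELISA on clinical cases, since vaccination seldom produces positives.
2. Heat-inactivate the remainder and test duplicate twofold dilutions from 1:10 in parallel, which needs about 100 µL.
3. Attribute only when one titer is at least fourfold above both others. Otherwise report undetermined flavivirus.
4. Refer IgM positives and important ambiguous samples.

Weekly runs should meet ten days, but validate against reference neutralization first. Without reporter particles, use a multiplex NS1 or envelope domain III immunoassay and accept more referrals. Neutralization cannot distinguish West Nile vaccination from infection, so say that on reports.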